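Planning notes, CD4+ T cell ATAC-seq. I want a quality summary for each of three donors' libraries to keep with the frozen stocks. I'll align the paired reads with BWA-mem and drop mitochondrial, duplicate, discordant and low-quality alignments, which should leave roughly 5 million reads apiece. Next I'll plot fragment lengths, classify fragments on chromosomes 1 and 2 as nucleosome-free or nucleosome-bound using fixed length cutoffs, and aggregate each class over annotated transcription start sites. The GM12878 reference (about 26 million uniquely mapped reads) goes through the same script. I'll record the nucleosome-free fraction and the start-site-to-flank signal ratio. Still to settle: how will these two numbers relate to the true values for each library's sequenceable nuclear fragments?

The obvious difference between your libraries and the reference is depth, but both metrics are ratios within a library, so fewer reads mainly add noise. Chromosomes 1 and 2 cover about a sixth of the genome, leaving roughly 400,000 fragments per donor. That puts sampling error on the nucleosome-free fraction near 0.1 percentage points, and pooling thousands of start sites should give the ratio to within roughly several percent with reasonably wide flanks. Fixed cutoffs also mean there is no fitted model to shift with depth.

Filtering might not cancel exactly. Very short fragments map less well, and deduplication can remove independent fragments with identical ends at highly accessible sites. To matter, these losses would have to remove a sizeable share of one class. Coincidence at both ends is rare at your depth, and most short fragments map well once adapters are trimmed or clipped.

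Both numbers should therefore be close to the true values for each library's sequenceable nuclear fragments, with no depth correction needed. Record the cutoffs, annotation and window sizes with the stocks. GM12878 is a separately prepared B cell line, so its values may really differ, but that cannot bias yours because it never enters their calculation.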